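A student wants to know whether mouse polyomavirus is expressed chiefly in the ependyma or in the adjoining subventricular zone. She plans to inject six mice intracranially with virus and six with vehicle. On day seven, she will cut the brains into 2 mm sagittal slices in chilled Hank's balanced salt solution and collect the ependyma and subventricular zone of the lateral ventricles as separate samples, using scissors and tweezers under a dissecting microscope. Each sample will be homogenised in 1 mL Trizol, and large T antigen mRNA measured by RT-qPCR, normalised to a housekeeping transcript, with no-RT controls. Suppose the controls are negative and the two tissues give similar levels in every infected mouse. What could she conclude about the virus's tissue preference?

The ependyma is a single layer of cells, roughly 10 µm thick, attached directly to a subventricular zone that is itself only tens of micrometres deep. Scissors and tweezers cannot reliably separate these layers in a 2 mm slice. The "ependyma" sample will probably contain much subventricular tissue, and the "subventricular" sample may well retain ependyma.

This mixing pushes the two measurements together, so even a virus confined to one layer could give similar readings in both tubes. Agreement among six mice does not help, because all undergo the same dissection, and housekeeping normalisation corrects for RNA input without correcting for cell composition.

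She can conclude that large T antigen is transcribed in the lateral ventricle wall on day seven, but she cannot say which layer the virus prefers, or that it infects both equally. To find out, she should stain intact sections for large T antigen RNA or protein, together with an ependymal marker such as FoxJ1, and count the fraction of positive cells in each layer.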